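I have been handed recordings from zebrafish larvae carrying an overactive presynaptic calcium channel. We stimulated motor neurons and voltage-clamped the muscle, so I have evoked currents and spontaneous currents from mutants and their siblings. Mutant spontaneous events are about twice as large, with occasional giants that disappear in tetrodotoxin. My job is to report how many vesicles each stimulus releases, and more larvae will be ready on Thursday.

Dividing by the mean mini could halve my vesicle count, because each mini may contain several vesicles. Minis can stay inflated even after tetrodotoxin or calcium removal eliminates the giants. On Thursday I will omit tetrodotoxin and lower calcium separately for each genotype until about 80% of suprathreshold stimuli fail. From about 100 successes, I will take the first amplitude peak above failures as quantal size and divide my normal-calcium evoked current by it. The evidence is indirect and comes from flies, so I will check that this peak stays put at still lower calcium.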